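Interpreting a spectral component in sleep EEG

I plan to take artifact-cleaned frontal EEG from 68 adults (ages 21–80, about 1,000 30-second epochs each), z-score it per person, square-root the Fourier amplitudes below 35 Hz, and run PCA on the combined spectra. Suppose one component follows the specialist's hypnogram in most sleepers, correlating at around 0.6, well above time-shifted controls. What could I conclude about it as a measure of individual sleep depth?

PCA finds the combinations of frequencies that vary most across epochs, without seeing the stage labels. Z-scoring removes each person's overall signal scale, and taking square roots reduces the dominance of the largest amplitudes. Much of the remaining variation reflects a change that adults share, towards slower activity as sleep deepens.

A pooled fit gives everyone the same frequency weights, so it could miss personal features, such as smaller slow waves in older sleepers. If that seriously undermined the measure, however, the component would track individual hypnograms poorly. Your correlation of about 0.6 within most sleepers already includes any cost of pooling. Personal fits might improve it somewhat, but would not overturn it.

You could conclude that one shared spectral component provides a continuous, moderately accurate index of how depth changes through the night in most individuals. The time-shifted controls show that the agreement is more than a chance match between slowly varying signals. Perfect agreement isn't expected against a few discrete stages, and the scores are best read relative to each person's own night.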